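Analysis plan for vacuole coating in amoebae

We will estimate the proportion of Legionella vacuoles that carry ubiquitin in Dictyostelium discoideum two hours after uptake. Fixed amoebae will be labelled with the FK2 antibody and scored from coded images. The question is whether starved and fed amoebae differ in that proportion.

Both host and antibody differ from the established pairing of mouse macrophages and FK1, so an unseen coat cannot yet be called absent. Even with FK1, laboratories differ over whether cytosolic staining interferes.

Under each feeding condition, we will first image intact wild-type, dotA and secondary-only samples using common, unsaturated settings. If FK2 background obscures the positive control, we will attempt vacuole isolation for both strains. Conditions lacking clear separation will be recorded as not assessable. The comparison will use whichever preparation separates the strains under both conditions, with intact cells taking priority.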